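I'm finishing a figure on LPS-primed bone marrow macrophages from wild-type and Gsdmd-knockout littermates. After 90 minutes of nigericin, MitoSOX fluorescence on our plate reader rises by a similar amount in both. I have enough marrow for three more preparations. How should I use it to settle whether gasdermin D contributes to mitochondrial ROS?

Most people would simply add replicates, but each would repeat the same bias: wild-type cells burst and stop contributing fluorescence. Instead, run every preparation, including unstimulated controls, with and without 5 mM glycine, present from an hour before nigericin through the final read. Glycine holds off rupture while sparing pore activity. Before staining, confirm that it lowers wild-type lactate dehydrogenase release to roughly the knockout level, and shorten stimulation if it doesn't. If wild-type fluorescence, relative to its own control, now exceeds the knockout's, lysis was probably masking a gasdermin D contribution.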